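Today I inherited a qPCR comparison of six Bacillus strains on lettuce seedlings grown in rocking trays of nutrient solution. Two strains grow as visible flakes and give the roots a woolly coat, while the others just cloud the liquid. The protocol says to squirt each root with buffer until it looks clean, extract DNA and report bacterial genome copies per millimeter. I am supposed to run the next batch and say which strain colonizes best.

The wool is probably biofilm, and qPCR cannot detect DNA that went down the sink. Squirting until clean could penalize my strongest colonizers most. I will give every root just two slow dips and photograph spares before and after. I will also rock additional colonized seedlings beside sterile ones in fresh solution for 48 hours, with no other inoculum, then dip and assay the new roots. If the rankings conflict and the photographs show heavy shedding, I will favor the transfer ranking. The evidence comes from one Bacillus lineage, so my own photographs matter.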